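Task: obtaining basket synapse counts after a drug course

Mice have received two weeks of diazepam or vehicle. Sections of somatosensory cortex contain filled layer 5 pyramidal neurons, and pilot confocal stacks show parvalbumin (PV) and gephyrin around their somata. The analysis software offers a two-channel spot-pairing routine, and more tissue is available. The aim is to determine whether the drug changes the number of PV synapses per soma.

A quick PV–gephyrin pairing would give too few synapses and could report a change in gephyrin as a change in connectivity.

Cause: Something like a fifth to a third of genuine somatic inhibitory synapses have no detectable gephyrin. In confocal intrabody images, about 60% of apposed PV boutons can lack it, although some of these belong to neighbouring cells. Pairing also favours large boutons, and the fraction it misses varies between cells.

Remedy:

1. Label fresh sections for the fill, PV, VGAT and GABA-A receptor α1. Place gephyrin in a fifth channel or a companion series.
2. Reconstruct the soma and, with gephyrin switched off, list all touching PV/VGAT boutons. Try several size cutoffs, since strict ones preferentially remove gephyrin-negative boutons.
3. Accept a contact only if α1 lies between the bouton and that soma. This confocal criterion needs validation, so choose a distance limit at which real pairings clearly exceed those obtained after shifting the receptor channel.
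4. Go through every plane of each contact and enter gephyrin as detected or undetected.
5. Tabulate appositions, receptor-confirmed synapses and the gephyrin-positive fraction by cell and mouse. Apply no fixed correction factor.

Checks: Expect around 125 apposed boutons per layer 5 soma, or 0.15 per µm², as a rough guide from genetic labelling. Gephyrin should appear at about 65–80% of verified synapses and perhaps only 40% of appositions. Do not adjust thresholds to force full overlap. Bright gephyrin on nearby dendrites at the same depth argues against failed staining.

Cautions: These estimates rest on small samples, the ultrastructural evidence is not specific to PV terminals, and results elsewhere are mixed. Test some of your negative contacts by array tomography or serial electron microscopy before claiming absolute counts. An undetected scaffold may simply be scarce, and the synapse may still function.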